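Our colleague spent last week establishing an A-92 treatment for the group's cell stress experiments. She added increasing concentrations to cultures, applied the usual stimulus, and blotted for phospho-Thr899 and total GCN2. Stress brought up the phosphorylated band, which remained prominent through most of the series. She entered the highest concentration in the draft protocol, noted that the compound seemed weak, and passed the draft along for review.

Approving this draft could label an effective inhibitor as weak and commit the group to a dose that stresses cells. A-92 can prevent GCN2 from phosphorylating eIF2α while Thr899 autophosphorylation remains largely intact. At a few times the effective concentration, it can raise phospho-eIF2α on its own. Her blot would reveal neither effect, so the titration should be repeated as follows.

1. Prepare vehicle and a doubling series, such as 1.25 through 20 µM, in two sets of cultures. Stress only one set. The other reveals phosphorylation caused by the compound, which would otherwise look like incomplete inhibition.

2. Use the same stimulus strength, drug exposure and harvest time as in the planned experiments.

3. Probe for phospho-eIF2α (Ser51), total eIF2α and a loading control. This is the most important change. Phospho-GCN2 can stay as evidence that the stimulus worked.

4. Divide phosphorylated by total eIF2α in every lane. Subtract the unstressed vehicle ratio from each stressed ratio, then divide each difference by the difference for stressed vehicle cells. A value of one means that the whole response remains, and zero means that it is gone.

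5. Adopt the lowest concentration that scores near zero and whose unstressed partner does not exceed baseline. Accept it even beside a strong Thr899 band. If Ser51 phosphorylation turns upward later in the series, those doses are probably beyond the useful range.

6. Run GCN2 knockout or knockdown cells alongside, expecting comparable suppression and a comparable phenotype. Should the stimulus also engage PERK, PKR or HRI, a return to baseline is unrealistic, and these cells under stress supply the target level. Downstream effects that survive GCN2 loss do not justify more drug.

This behavior of A-92 has not been seen consistently across laboratories. She should compare the two phosphorylation signals in her own cells before finalizing the protocol, and titrate again whenever the cell line or stimulus changes.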